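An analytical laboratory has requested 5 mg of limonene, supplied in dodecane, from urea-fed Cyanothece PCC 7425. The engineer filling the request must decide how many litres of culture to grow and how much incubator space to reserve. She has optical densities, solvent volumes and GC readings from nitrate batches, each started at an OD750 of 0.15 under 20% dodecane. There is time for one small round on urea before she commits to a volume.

Each GC reading is the outcome of cells growing, those cells making limonene, and the solvent capturing it. If X is cell density, q is the production rate per cell and f is the fraction captured, the recovered titer T is the sum of X × q × f × Δt over all time intervals.

Adding dodecane at inoculation raises f during the first days. That is the best choice provided the solvent leaves X and q alone. On nitrate it barely affects growth, but on urea it inhibits dilute cultures, so the old schedule cannot simply be carried over.

Now split the sum at 72 hours. Before that point X is small, so leaving the culture without solvent probably sacrifices little. After it, every term depends on the growth already achieved, so early inhibition reduces weeks of production. Waiting pays when the later gain exceeds the early loss, as is expected here. The procedure follows from this.

1. Wash the cells twice in nitrate-free medium and inoculate at an OD750 of 0.15. Supply 1 mM urea initially and about every four days, and give parallel controls 2 mM nitrate each time.
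2. On each medium, assign triplicates to 20% dodecane at the start, at 72 hours or never.
3. Calculate R = growth with overlay ÷ growth without it. An R well below one reveals solvent inhibition.
4. Calculate T = (overlay concentration × remaining overlay volume + limonene previously withdrawn) ÷ culture volume.
5. Select the urea schedule with the highest T, and reserve space for V = 5 mg ÷ T, plus a handling margin.

Nitrate typically gives 0.6–1.0 mg/L in two to three weeks, and urea gives at best about half that even with the delay. She should therefore anticipate 10–17 litres or more. The best waiting time is not well established, so her own T should determine the booking.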